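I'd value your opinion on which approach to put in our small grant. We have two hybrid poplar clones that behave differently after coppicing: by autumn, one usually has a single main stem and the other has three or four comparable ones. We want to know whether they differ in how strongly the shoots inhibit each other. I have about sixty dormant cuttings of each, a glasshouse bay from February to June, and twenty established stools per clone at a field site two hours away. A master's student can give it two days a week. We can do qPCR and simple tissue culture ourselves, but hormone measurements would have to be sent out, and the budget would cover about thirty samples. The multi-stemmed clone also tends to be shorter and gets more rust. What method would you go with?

I'd build the grant around a two-bud competition experiment on the cuttings, backed by shoot removal in the field. Comparing a shoot with and without a neighbour tests inhibition directly, and gives each clone its own baseline, which matters when one is less vigorous.

Keep the cuttings cold until February, use about twelve per clone for a pilot, and pot the rest at matched length and diameter. Disbud them to leave an upper bud, a lower bud or both, with twelve for each single-bud treatment and twenty-four pairs. Record bud burst and measure lengths twice weekly. After roughly four to six weeks, while growth is still rapid, remove the leader from a random half of the pairs.

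Stronger inhibition should show as a larger proportional growth penalty from having a neighbour, compared with a lone bud at the same position, and a larger rebound after removal. The key test is the clone by treatment interaction, though these numbers will only detect fairly large differences. Weigh the roots at harvest, since poor rooting can resemble suppression.

Cuttings lack a stool's roots and reserves, and your difference may arise through summer thinning, so I'd also coppice the stools in late winter. Tag shoots in May, remove the leader from ten stools per clone in June, and follow growth and survival monthly until autumn. Score rust each visit and control it if you can, because it could weaken leaders and let others keep up. Budget for someone to make the autumn visits if the student will have left.

I'd leave hormones and qPCR as a follow-up, since thirty samples would be thinly spread and neither shows that one shoot inhibits another. Freeze tissue at harvest, and analyse it if the clones differ. If they differ only in the field, shading, reserves and rust become the better leads. Should the cuttings root badly, two-node segments from green shoots are a cheap fallback, though further removed from real coppice.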